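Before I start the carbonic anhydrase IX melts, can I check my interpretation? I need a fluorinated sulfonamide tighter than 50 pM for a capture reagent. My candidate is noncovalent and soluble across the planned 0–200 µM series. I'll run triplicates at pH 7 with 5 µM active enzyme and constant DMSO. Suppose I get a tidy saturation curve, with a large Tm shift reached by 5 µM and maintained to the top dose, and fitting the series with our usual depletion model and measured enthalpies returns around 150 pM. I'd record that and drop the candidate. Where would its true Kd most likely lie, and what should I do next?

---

Is the plateau just protein saturation? At 5 µM ligand, a tight binder fills nearly all of your 5 µM enzyme, so a steep rise there makes sense. But where does further ligand go? It stays free. At equilibrium, unfolding releases the bound ligand, and more free ligand makes that release less favourable. Tm should keep climbing by several degrees up to 200 µM. A flat line contradicts the model being fitted.

Could free ligand have stopped rising? You say it is soluble throughout. Covalent attachment would give a plateau, but that is excluded too. DMSO is constant and the active enzyme concentration is known.

What remains? The ligand may not exchange during the scan. Very tight sulfonamides can stay bound to carbonic anhydrase for hours at room temperature. If the complex denatures irreversibly before release and rebinding can equilibrate, extra ligand gives no extra protection. Tm then reports how long the loaded protein survives heating. Binding to unfolded protein could also flatten the curve, though I find that less likely at such low concentrations.

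Which way does the fit err? It reads the capped shift as all the stabilization that binding can supply. The missing rise at high doses therefore tends to make the ligand look weaker. Measured enthalpies and triplicates cannot repair that.

I would expect the true Kd to lie below 150 pM, and quite possibly below 50 pM. I am fairly sure of the direction, but these melts cannot supply the number. Keep the candidate. Measure its affinity at your working temperature by competition against a well characterized tight inhibitor, incubating until both orders of addition give the same answer.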